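Finding just one species of Onchocerca worm on red deer hides might suggest that the herd carries no other. Yet a second species forms nodules that mostly stay on the carcass at skinning, where a hide survey never looks. Whenever preparation divides a specimen, what the target is attached to decides whether it gets counted.

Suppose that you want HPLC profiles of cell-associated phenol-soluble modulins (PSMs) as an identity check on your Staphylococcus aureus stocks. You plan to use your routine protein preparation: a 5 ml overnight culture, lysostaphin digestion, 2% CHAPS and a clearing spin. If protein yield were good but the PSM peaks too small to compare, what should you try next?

That spin also divides a specimen, and anything bound to the rejected part goes unseen. The supernatant you send us is the hide, and the debris is the carcass. PSMs may adhere to released proteins or lipids and settle out, so a sound stock could appear deficient. Unlike the worms' attachment, this one is unproven, and your preparation may itself create it.

We therefore suggest omitting the digestion. Although evidence is limited to one strain, lysing before CHAPS extraction recovers less PSM than washing intact cells. Vortex a fresh pellet for 10 minutes in 300 µl of 6 M guanidine hydrochloride, spin at about 20,000g for 5 minutes, and bring us the supernatant. Re-extracting lysate debris with guanidine may locate missing peptide. Base your profiles on the wash, and never record the cleared lysate as total PSM.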